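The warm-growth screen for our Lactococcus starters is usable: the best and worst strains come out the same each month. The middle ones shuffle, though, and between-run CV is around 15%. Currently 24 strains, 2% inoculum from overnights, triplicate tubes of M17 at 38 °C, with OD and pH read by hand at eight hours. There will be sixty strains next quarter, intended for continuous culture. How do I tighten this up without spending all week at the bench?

I'd move to growth curves in 96-well plates and rank by maximum growth rate. Your eight-hour reading mixes lag, rate and acid-limited yield, whereas rate is what determines washout in continuous culture.

1. Standardise the inoculum, your likeliest source of variation, since overnights spend differing times sitting in acid. From single-use frozen plates, grow serial dilutions overnight at 30 °C, pick wells still growing, and start at OD600 0.02.
2. Use one lot of M17, prewarmed, with the sugar sterilised separately.
3. Split the strains across two plates, each carrying the same good, middling and poor references. Use 200 µl per well, randomise positions and fill the edges with water.
4. Seal and read every ten minutes at 38 °C, shaking briefly beforehand. Check the actual temperature, because half a degree matters this near the limit.
5. Repeat on three days and normalise to the references, since separate runs help more than extra wells.

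Without a heated reader, use the same inocula in deep-well blocks in a water bath, reading samples at three and five hours.

Some middle strains will still shuffle because they really are similar, so report tiers. Save the pH measurements for the best eight or so, then test those by serial transfer in production medium before committing to continuous runs.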